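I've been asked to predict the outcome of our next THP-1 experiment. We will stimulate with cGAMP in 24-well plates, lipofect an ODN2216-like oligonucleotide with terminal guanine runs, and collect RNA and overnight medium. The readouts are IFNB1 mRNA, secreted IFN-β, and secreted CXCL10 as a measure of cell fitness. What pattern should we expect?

The design lets a single product speak for the whole cell's ability to make protein. That works only if the product shares the fate of the rest. Stressed cells can stop translating most messages while favouring a few, and a favoured one will look reassuring throughout.

I couldn't have guessed which messages are favoured, but in monocytes transfected with this sort of DNA, CXCL10 is known to be one. So I expect IFN-β secretion to plunge, with its mRNA preserved and CXCL10 hardly moving, although some batches lower those too. We would be tempted to report a selective interferon block in fit cells, when global translation and viability had both fallen.

Normal CXCL10 cannot certify either, so I'll measure viability and translation themselves. My comparator will be an equal mass of oligonucleotide with thymines replacing the terminal guanines, alongside untreated cells. At eight hours I'll add 100 µg/ml cycloheximide, run cytosolic lysates on 10–50% sucrose gradients, and assay four fractions by RT-qPCR, each spiked equally with foreign RNA. I predict fewer polysomes at 254 nm, with IFNB1 moving lighter and CXCL10 heavier.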